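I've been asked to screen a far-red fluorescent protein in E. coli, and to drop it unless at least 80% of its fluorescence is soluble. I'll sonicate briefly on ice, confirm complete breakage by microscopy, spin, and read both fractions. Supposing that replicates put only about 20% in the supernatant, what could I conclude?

Intact cells would brighten the pellet, but the microscopy takes care of that.

I am crediting a pooled signal to one source, which invites overestimation. Gel assays similarly exaggerate a protein's release of DNA when DNA spared from precipitation is counted too. In my case, sonication can move fluorescent aggregates into the supernatant, probably as small fragments. Labs disagree about this, so a passing score would need checking by mild detergent extraction in B-PER without sonication.

But that error misleads by making a bad protein pass, and this one would have failed. Removing dispersed aggregates from my 20% could only take it further below 80%. I'll sonicate as planned and, given that result, record 20% as an upper limit and drop the candidate without another extraction.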